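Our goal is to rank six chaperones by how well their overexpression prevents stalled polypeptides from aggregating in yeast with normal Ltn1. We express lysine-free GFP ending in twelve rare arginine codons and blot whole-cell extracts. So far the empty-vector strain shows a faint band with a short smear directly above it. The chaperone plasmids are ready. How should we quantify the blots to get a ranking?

Most people would measure that short smear and call any decrease protection. It probably represents CAT-tailed chains, however, and tailing does not establish aggregation. Lysine-free GFP accumulates poorly and, with this stall, is unlikely to show aggregates in plain extracts. You currently have no aggregate signal for a chaperone to lower.

Rebuild the reporter around HA-tagged Protein A ZZ, which remains abundant when its lysines become arginines. Keep the tag and linkers free of lysine, and continue directly into a hammerhead ribozyme and in-frame GFP, without a stop. Retain both carrier and ribozyme, as their individual importance is unresolved. Check that stop-codon controls with and without lysines give comparable bands.

Spin extracts at only about 1,000 g for five minutes, boil in SDS and transfer the whole gel with its stack. Before introducing chaperones, require a very slow smear in empty-vector cells that disappears on deleting RQC2. Then rank candidates on that smear, recording the tailed species separately so that reduced tailing is not mistaken for protection.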